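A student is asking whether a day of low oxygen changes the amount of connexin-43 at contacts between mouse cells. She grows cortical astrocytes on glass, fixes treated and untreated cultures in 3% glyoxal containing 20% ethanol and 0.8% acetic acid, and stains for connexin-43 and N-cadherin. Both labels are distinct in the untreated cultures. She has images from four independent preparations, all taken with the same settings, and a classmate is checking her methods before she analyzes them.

A hasty check would wrongly reject these images because they pair junction antibodies with an acidic fixative.

**1. When would that objection be justified?**

It applies to sections of mouse heart. In that tissue, even a little acetic acid can make N-cadherin staining several times poorer and can weaken connexin-43 staining too. Cardiac work should therefore begin with 3% glyoxal in PBS, with any additives evaluated individually.

**2. Which fact decides the matter here?**

Her specimens are astrocytes grown on glass. Glyoxal with acid and ethanol performs well on cultured cells, and her untreated cultures confirm that both antibodies recognize their targets after fixation. Sharing two proteins with the intercalated disc does not give these cells the fixation requirements of myocardium.

**3. What should she do next?**

She should retain the recipe and analyze the images she has. She can trace contacts using N-cadherin, measure background-corrected connexin-43 along them, and calculate one mean per condition for each preparation. A paired comparison across the four preparations then addresses the effect of low oxygen.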